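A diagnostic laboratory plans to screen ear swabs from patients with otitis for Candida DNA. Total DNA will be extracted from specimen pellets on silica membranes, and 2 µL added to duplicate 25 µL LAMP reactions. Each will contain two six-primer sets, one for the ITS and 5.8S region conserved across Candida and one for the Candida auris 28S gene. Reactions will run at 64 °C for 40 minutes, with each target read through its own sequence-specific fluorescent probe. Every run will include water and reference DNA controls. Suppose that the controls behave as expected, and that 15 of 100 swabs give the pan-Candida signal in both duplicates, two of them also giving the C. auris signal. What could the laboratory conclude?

Ear swabs differ from water and reference DNA in containing other organisms, notably Aspergillus and Malassezia, and the 5.8S gene is well conserved among fungi. Cross-reaction could therefore inflate the count without disturbing the controls. It would, however, require several primer sites and the probe to match, including sites in the more variable ITS. The probes also largely exclude the nonspecific amplification that troubles dye-based LAMP. Assuming the sets were checked against common ear fungi, this is unlikely to explain the positives.

The reference DNA also bypasses extraction and lacks wax, pus and ear drops, so losses from inhibition or incomplete yeast lysis do not cancel. Silica purification and an input of only 8% of the reaction volume should limit inhibition, although weakly positive swabs could still be missed. Similarly, abundant Candida could consume shared reagents and mask a trace of C. auris. Both effects qualify the negative results without undermining the signals observed.

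The laboratory could conclude that Candida DNA was detected in 15 of 100 swabs, with C. auris DNA in two of those 15. Both signals are expected from C. auris, so those two need not be mixed samples. The other 13 contain Candida that the assay does not identify to species, and the remaining 85 should be reported as not detected, provided both duplicates were negative. DNA alone does not establish viability or distinguish colonisation from the cause of the otitis. The two C. auris results warrant prompt infection-control notification and confirmation by culture, with identification and susceptibility testing.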